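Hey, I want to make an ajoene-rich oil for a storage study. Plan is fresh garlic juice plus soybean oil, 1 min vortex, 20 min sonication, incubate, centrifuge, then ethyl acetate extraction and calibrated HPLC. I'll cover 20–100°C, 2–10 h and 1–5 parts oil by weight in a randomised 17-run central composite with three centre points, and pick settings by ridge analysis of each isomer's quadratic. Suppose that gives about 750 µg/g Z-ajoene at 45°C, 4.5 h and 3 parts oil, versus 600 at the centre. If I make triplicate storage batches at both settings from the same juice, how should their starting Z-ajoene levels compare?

The comparison rests on whether a quadratic from 17 runs can be trusted at your chosen setting. Ten coefficients leave seven degrees of freedom for checking error and fit, which is normal for three factors. These models mostly mislead at the edges of the design or across an abrupt change in response. Your setting is only 15°C and 1.5 h from the replicated centre, at the same oil ratio, so it is a short interpolation. Ajoene formation and loss should vary smoothly over that distance, and milder heating favours the less stable Z isomer, so the direction makes chemical sense too. Fitting error could plausibly shift the yield by a few tens of µg/g, but is unlikely to erase a gap of 150. Splitting one fresh juice also gives both sets the same allicin supply.

Expect the 45°C, 4.5 h batches to start at roughly 750 µg/g and the centre batches at roughly 600, making them about 25% richer in Z-ajoene, with ordinary scatter among the triplicates.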